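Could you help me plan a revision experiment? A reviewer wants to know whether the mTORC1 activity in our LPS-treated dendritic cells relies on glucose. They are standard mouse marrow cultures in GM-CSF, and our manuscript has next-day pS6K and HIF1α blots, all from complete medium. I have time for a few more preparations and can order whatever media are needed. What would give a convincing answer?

What will convince the reviewer is taking glucose away and putting no other sugar in its place. Galactose is tempting because the cells survive well in it, but they also stop producing nitric oxide and regain respiration. AMPK consequently stays quiet and mTORC1 carries on, handing you a false negative.

Allow 8 hours of LPS stimulation in your normal medium first. Then wash and culture for around 20 hours with dialysed serum at 10, 5, 2, 0.5 or 0 mM glucose. Treat an extra 10 mM well with 20 nM rapamycin to show full inhibition.

Run pACC, pS6K, pS6 and HIF1α from the same lysates and report viability. The result to look for is pACC going up as both mTORC1 markers go down.

If you have spare cells, 10 mM galactose without glucose makes a useful companion. Expect it to abolish HIF1α while sparing pS6K, which is why you should not cite HIF1α loss as evidence of mTORC1 inhibition.

Keep your claim to sustained signalling. The pattern is known only qualitatively, in this culture system, and earlier effects would need their own time course.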